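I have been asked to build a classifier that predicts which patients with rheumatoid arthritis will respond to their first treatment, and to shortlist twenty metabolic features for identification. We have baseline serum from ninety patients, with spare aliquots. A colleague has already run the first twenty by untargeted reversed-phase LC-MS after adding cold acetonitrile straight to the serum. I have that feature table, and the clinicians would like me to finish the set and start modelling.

The shortlist can only contain what the extraction delivers, so I need to settle that first. Direct acetonitrile clears protein well but can leave signals weak and erratic, possibly because hydrophobic metabolites go down with their carriers. No model will recover information that went out with the pellet.

The change to try is 1% (v/v) formic acid in the serum ahead of the solvent. I won't economise on the dose, since lower levels fall short, and going up to 5% buys nothing. Nor can I rescue the twenty existing extracts by acidifying them now.

My bench plan is this:

1. I calculate acid volume as serum volume divided by (stock percentage − 1), so 50 µL takes 5.6 µL of 10% aqueous stock.
2. I vortex for 30 seconds and keep the tubes on ice, with equal, brief acid exposure.
3. I add 220 µL of cold acetonitrile and vortex for another 30 seconds.
4. After 30 minutes of chilling, I spin at 16,000 × g for 15 minutes at 4 °C and take the supernatant. Blanks and pooled controls follow the same route.

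This approach rests on one laboratory's largely unidentified features, so I will try it on a pool first, with five replicates per preparation in both polarities. I want higher intensities and more features below 30% and 5% CV, calculated as 100 × standard deviation / mean. Signal should rise in both modes, with precision improving mostly in positive mode. A slightly shorter feature list won't worry me. I will ask whether the clinicians need glutamine, glycine, tryptophan or phenylalanine, which can drop and would need their own validation.

If the pilot passes, all ninety get the new preparation, including fresh aliquots of the first twenty. The top discriminating features can change greatly with extraction, so I must never merge the two kinds. Classification may improve, but I will let cross-validation tell me that.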